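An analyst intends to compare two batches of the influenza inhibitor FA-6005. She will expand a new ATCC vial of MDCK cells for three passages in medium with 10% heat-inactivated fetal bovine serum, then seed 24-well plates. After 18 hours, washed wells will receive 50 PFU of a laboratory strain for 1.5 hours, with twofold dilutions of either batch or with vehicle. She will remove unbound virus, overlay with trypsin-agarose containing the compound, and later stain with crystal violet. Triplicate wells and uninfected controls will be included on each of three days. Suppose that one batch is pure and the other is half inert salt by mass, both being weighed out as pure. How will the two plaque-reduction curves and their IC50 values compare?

Let's start with what each well actually receives. At any nominal concentration, the salted batch delivers half as much FA-6005 as the pure batch. We therefore need twice the nominal concentration for the same inhibition. The salt itself, at roughly micromolar levels, is negligible beside the approximately 150 millimolar salt in the medium.

Could unnoticed mycoplasma distort this? It can alter cell health and virus growth, but a new ATCC vial carried for only three passages is an unlikely source. More importantly, both batches are tested on the same cells against the same vehicle controls. Contamination might move both IC50 values, but changing their ratio would require it to treat the same molecule differently according to batch. It would have to be severe enough to spoil the monolayers or plaques to defeat the comparison, and the controls would show that.

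We might also worry that serum inhibits the trypsin needed for plaque formation. The wells are washed before infection, however, and any small residue affects both batches equally. With about 50 plaques per control well, we have enough range to follow the decline across the dilutions.

So we expect two parallel curves with the same slope and plateaus on a log concentration axis, with the salted batch shifted right by one twofold dilution, or about 0.3 log units. Its apparent IC50 will be about twice that of the pure batch, and correcting for its 50% active content will superimpose the curves.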